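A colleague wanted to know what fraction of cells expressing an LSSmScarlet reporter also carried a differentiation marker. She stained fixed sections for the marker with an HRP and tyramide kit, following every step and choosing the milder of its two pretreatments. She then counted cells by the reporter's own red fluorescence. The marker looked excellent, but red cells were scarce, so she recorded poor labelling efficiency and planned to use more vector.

Images like these arise when the kit's opening peroxidase block quenches the reporter. Even the mild option, 0.3% hydrogen peroxide for 15 minutes at room temperature, can abolish LSSmScarlet fluorescence. Any cells still visible will tend to be strong expressers, so her counts support neither a labelling efficiency nor a marker fraction.

She should look at an untreated spare section, then repeat the stain without peroxide. That means three 5-minute PBS washes, an hour in 5% normal serum with 0.3% Triton X-100, the primary, and a far-red fluorescent secondary.

If the marker needs tyramide, she should omit the peroxide block and check endogenous activity on a section given tyramide but no HRP conjugate. Development should be brief, because the reaction buffer contains a little peroxide and no safe dose is known.

Before staining the series, she should image the same cells before and after the whole protocol at identical settings, alongside a buffer-only section. Retention is background-subtracted intensity afterwards divided by that before, and the dim cells must remain countable.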